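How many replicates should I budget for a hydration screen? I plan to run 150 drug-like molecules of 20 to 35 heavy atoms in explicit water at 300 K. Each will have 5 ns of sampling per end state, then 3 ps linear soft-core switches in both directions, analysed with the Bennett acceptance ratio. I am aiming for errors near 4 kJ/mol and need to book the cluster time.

The count depends on how far each switch strays from equilibrium, and yours demand a large rearrangement almost instantly. Whenever a system cannot keep pace, the outward and return journeys pass through different configurations. The trajectories that link them become rare, and the number of replicates needed rises steeply with the wasted work.

In your screen, water will remain inside the appearing molecule and leave only late, pushing insertion work upward. With little overlap between directions, you could spend the whole allocation and still miss your target for the biggest molecules.

So reduce dissipation before fixing the budget. Retain the soft-core terms and replace linear mixing with enveloping distribution sampling, using negative s and a travelling offset. Configurations that fall behind then feel more of the solute's forces, which opens the cavity earlier.

For each molecule, extract the mean μ and standard deviation σ of ΔU = U_B − U_A from both end-state runs. Let the offset follow E(λ) = (1−λ)μ_A + λμ_B, and take s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B) as a first setting. The work must include the moving offset, and the A-to-B estimate needs E(1) added.

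This will not rescue arbitrarily short switches: about 5 ps approaches your accuracy for most small molecules, and 10 ps is safer. Pilot your bulkiest compounds at 10 ps, lengthen the switches if forward and negated backward work barely overlap, and bootstrap those work values to choose the replicate count.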